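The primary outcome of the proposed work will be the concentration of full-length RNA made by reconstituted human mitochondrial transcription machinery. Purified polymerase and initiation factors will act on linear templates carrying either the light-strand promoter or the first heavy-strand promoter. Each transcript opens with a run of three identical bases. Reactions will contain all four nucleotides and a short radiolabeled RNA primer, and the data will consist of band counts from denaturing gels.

All yields will come from reactions primed with the 5′-phosphorylated trimer matching positions +1 to +3. Shortening or shifting the primer to avoid the repeat is counterproductive at the human light-strand promoter in single-nucleotide reactions. There, the dinucleotide adds surplus bases or forms a dead end, and the trimer ending at +4 primes poorly, whereas the chosen trimer primes efficiently and specifically. It will also serve at the first heavy-strand promoter, where it gives full-length RNA, although an edge over other primers at that site has not been demonstrated.

Samples will be taken after 5–15 minutes at 32°C, while product is accumulating linearly. A lane will qualify for analysis only if unextended primer remains on the gel, since losing it would inflate the estimate. Yield will be calculated as total primer concentration × full-length counts ÷ total lane counts, and will be described as primed RNA because unprimed chains carry no label.

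Since an excess of the activating factor TFAM inhibits transcription, we will titrate it for each promoter and report yield at every concentration.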